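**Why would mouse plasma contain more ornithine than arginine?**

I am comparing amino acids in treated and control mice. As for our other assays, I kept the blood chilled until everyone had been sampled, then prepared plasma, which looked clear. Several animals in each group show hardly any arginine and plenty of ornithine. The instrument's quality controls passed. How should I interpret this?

**Best answer:** Such profiles can develop after blood leaves the mouse, most likely as arginase turns arginine into ornithine and urea. Within about two hours on ice, arginine can fall below 20 µM while ornithine passes 150 µM. Clear plasma does not exclude this, and instrument controls cannot detect it.

Add the two concentrations for each animal. Arginine is normally the larger, so a strong reversal with a sum like that of the other mice points toward conversion. Do not report this batch as circulating levels without validation, or rescale it, since tubes change unevenly. Even equal waits can bias groups differently if treatment injures the liver and raises plasma arginase.

The remedy is a new collection. Centrifuge each EDTA sample directly after drawing it, quick-freeze the plasma for storage at −80°C, and have the analyst remove proteins promptly on thawing.

This explanation rests on limited observations. To test it, divide blood from several mice per group, separate one portion immediately, and hold the other for your longest previous wait.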